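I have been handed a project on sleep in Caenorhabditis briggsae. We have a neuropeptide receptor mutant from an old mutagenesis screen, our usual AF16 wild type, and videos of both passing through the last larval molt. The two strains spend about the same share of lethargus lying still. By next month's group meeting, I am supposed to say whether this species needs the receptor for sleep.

I should outcross the mutant and examine its individual bouts before answering. Our videos compare two whole genomes, and a second mutation could be canceling the receptor's effect. Filming more animals would only make that biased comparison more precise.

The warning comes from C. elegans. Stock-center ceh-17(np1) carries fln-2(ot611), and that allele or another background variant hides a quiescence deficit that emerges on outcrossing. With or without outcrossing, the mutant is poor at lengthening sleep after prolonged movement. I have no evidence of masking in our strain, so I will check as follows.

1. I will verify the genotypes of the mutant, the controls and the mating males. In C. elegans I would test for ot611, but here I have no known suspect.
2. I will backcross repeatedly to verified AF16, following the receptor mutation by PCR or sequencing.
3. I will film AF16, the original mutant and the outcrossed line together, taking a frame every two seconds.
4. I will subtract consecutive images and call changes below 1% of body size quiescent. Still runs over six seconds will be sleep bouts, and the rest motion bouts. These settings need checking on paralyzed and awake larvae, especially since confinement can induce sleep.
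5. I will divide quiescent frames by all frames in ten-minute windows, and report lethargus length, bout durations, transitions and activity outside lethargus.
6. I will model sleep bout duration against preceding motion duration, genotype and their interaction, with animal as a random effect, first confirming that AF16 sleeps longer after longer activity.

A deficit confined to the outcrossed line would point to a modifier, and I would seek rescue before crediting the receptor. Normal totals and bouts in a matched background would be a useful negative. For now, I can report only that these strains have similar total quiescence.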